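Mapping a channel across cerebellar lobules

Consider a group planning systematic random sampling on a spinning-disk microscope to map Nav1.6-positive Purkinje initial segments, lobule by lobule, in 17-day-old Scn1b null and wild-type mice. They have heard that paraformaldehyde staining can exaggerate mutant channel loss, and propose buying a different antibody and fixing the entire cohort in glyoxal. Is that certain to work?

It is the right first attempt, but success with any particular antibody has to be checked. In these mice at this age, glyoxal and a suitable antibody do reveal Nav1.6 at nearly all Purkinje initial segments, whatever the genotype. A deficit obtained with paraformaldehyde can thus be absent in another preparation. Careful sampling offers no protection, because it counts only what the stain reveals.

A pilot should cross the two fixatives with the old and new antibodies, using at least three mice per genotype per fixative. One glyoxal mixture for perfusion and overnight postfixation contains 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0. Segments are located with a single landmark, such as the Kv1.2-positive pinceau once its presence is confirmed in both genotypes. A blinded observer then records each animal's positive fraction and unsaturated intensity, since uniformly positive segments may still differ in channel content.

The group should commit the full cohort only to a protocol that labels nearly all control segments in the pilot, and should map intensity alongside the counts.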